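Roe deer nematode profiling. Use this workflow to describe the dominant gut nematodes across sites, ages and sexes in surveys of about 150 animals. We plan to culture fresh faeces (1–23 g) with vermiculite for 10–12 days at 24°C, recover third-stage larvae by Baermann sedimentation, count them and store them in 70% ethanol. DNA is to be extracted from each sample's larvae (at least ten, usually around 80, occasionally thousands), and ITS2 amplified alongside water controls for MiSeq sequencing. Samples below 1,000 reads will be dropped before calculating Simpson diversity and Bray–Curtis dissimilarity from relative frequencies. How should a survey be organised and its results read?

The number of larvae entering each extraction limits what can be detected, however many reads follow. Ten larvae will miss a species at 5% abundance about 60% of the time, whereas 80 will miss it only about 2% of the time. That matters for richness, but Simpson diversity and Bray–Curtis dissimilarity depend mainly on common taxa. The expected downward bias in Simpson diversity, expressed as one minus the sum of squared frequencies, is roughly 10% with ten larvae and 1% with 80. Small samples also inflate dissimilarities somewhat, but a false group pattern would require them to be concentrated in one site, age or sex. With typical counts near 80, the effect should be minor.

The handling steps also select. Vermiculite aerates the faeces but changes their moisture, so a 1 g culture can dry sooner than a 23 g one. Incubation and Baermann recovery favour worms that hatch and swim, missing Trichuris and under-representing slow-hatching Nematodirus. However, these conditions suit the common strongylids, and uniform handling should keep their biases similar across groups. Ethanol kills the larvae, stopping further selection, and preserves ample DNA for a short ITS2 target. It only needs removing before lysis and PCR.

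The workflow is suitable as planned for comparing dominant, culturable strongylids. Sample each age and sex at every site in the same season, scale vermiculite and water to faecal mass, and spread groups across culture and sequencing batches. Record larval counts and exclusions by group, inspect the water controls, and confirm that the main patterns persist without samples below roughly 30 larvae. Read the results as differences in relative ITS2 representation among cultured larvae, without treating them as adult worm burdens or as proof that rare species are absent.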